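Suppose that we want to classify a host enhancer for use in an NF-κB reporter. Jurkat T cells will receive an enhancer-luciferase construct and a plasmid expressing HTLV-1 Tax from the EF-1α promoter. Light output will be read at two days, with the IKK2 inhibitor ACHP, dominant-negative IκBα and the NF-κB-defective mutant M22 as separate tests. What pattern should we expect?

The familiar worry is that inhibition will silence the promoter driving Tax, but EF-1α does not depend on NF-κB. More serious is that every test rests on one premise, that the stimulus stays the same. Checks built on a common premise cannot reveal that it is false. A neural network trained on summed pure-dye signals, for example, can excel on further sums yet fail on real mixtures, probably because it uses fine spectral features that they lack.

Here the stimulus is Tax protein. If all three treatments reduce it, expect less light in all three, even from an enhancer that responds through a different factor. We would then build an "NF-κB reporter" that reports something else.

This can happen because NF-κB activity helps protect Tax from degradation in T cells. Inhibited cells can lose the protein with little change in its mRNA, and M22 can be barely detectable. The effect has not appeared consistently across laboratories, so test for it in these Jurkat cultures. Testing in 293T cells can hide it.

Reserve part of each culture at the luciferase reading for a linear-range Tax blot. Where Tax is reduced, run a descending series of wild-type plasmid without inhibition, keeping total DNA fixed. Call the enhancer NF-κB-dependent only if blocked samples give substantially less induction than that series gives at the same measured Tax level.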